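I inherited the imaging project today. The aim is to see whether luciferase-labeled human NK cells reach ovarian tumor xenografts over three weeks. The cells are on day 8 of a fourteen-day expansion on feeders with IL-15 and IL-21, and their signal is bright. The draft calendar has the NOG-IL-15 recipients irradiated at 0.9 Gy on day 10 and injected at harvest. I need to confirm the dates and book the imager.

What state will these cells be in at harvest? They will be strongly activated, however well I rinse them. In irradiated IL-15 mice, that can mean IFN-γ release and weight loss by the next day or two. With an unlucky donor, I could have animals reaching humane endpoints before the second scan.

So I need two to four cytokine-free days at the end. On day 14 I will wash the cells and replate them, with a surplus, at a million per mL in RPMI plus 10% serum. Any feeds will be cytokine-free too. Injection of ten million intravenously moves to day 16, and irradiation to day 12. The hosts make human IL-15, so the cells will have support once inside.

I want lower CD69 after the rest, with viability, CD16, NKp46 and NKG2D unchanged. I should recheck brightness too.

Support for this approach is slim, and I cannot assume homing is unaffected. I will begin with a small irradiated pilot, covering baseline and daily weights, plasma human IFN-γ and blood NK cells at week three. Continued weight loss would mean trying four days or a new donor.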